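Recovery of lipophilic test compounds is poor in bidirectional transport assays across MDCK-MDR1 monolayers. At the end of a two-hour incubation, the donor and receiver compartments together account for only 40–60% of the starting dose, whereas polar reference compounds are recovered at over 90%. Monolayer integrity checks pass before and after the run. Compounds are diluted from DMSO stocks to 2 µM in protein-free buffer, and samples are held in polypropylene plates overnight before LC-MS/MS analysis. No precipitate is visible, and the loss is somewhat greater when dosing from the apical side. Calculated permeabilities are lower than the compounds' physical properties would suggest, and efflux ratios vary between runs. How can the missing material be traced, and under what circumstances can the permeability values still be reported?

The missing compound is most likely adsorbed to plastic or retained in the cells. Greater apical loss fits either, and overnight storage in protein-free buffer is a prime suspect.

Run one mass balance experiment. Sample the dosing solution at time zero and both compartments at the end, directly into at least an equal volume of acetonitrile with internal standard. Compare these with aliquots stored as usual to reveal storage loss. Then rinse briefly with cold buffer and extract the excised membrane and emptied wells separately with acetonitrile. Parallel cell-free inserts distinguish plastic binding from cell retention. If material is still missing, centrifuge the dosing solution to check for invisible precipitate, and test stability.

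For routine runs, keep the immediate solvent quench, use low-binding plates and add 0.5–1% BSA to the receiver, with matrix-matched standards. If donor BSA is also needed, correct for the unbound fraction.

Permeability is generally reportable at recoveries above about 70–80%. Lower recovery is defensible when measured cell retention closes the balance and the calculation accounts for it. Otherwise, report values as likely underestimates with recovery alongside, and don't classify the compounds as poorly permeable. Runs affected by storage loss should be repeated. Trust efflux ratios only when they reproduce, recovery is similar in both directions and a P-gp inhibitor such as elacridar brings them towards one.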